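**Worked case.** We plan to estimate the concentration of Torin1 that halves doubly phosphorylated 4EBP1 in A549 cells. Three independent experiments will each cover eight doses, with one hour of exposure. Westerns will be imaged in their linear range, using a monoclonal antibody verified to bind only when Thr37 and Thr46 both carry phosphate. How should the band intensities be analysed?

Neighbouring sites raise the possibility that one signal represents several species, whose differing responses would flatten the curve. In Fabry mouse kidney, for example, lipid forms untouched by therapy make total lipid understate the clearance of the others. An antibody that also bound singly phosphorylated 4EBP1 could similarly suggest drug resistance, and would call for peptide capture and mass spectrometry.

This antibody requires both phosphates. A molecule leaves the signal as soon as it loses either, so accumulating single forms contribute nothing.

Standard analysis therefore applies. Divide each band by total 4EBP1, express it relative to vehicle, fit each experiment's dose–response curve, and report the half-inhibitory concentration with its uncertainty across experiments.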